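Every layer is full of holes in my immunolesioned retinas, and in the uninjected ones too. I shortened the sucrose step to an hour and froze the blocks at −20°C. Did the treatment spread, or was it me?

It was almost certainly the processing. Holes in every layer, including in uninjected eyes, are typical of ice crystal damage, whereas toxin spread would mainly remove the targeted cells. An hour of sucrose gives limited protection, and freezing slowly at −20°C lets large crystals grow.

For the next batch, I would do the following:

1. Fix as usual, typically 30 to 60 minutes in 4% paraformaldehyde for rodent eyecups, with the cornea and lens removed so solutions can get in.
2. Take them through 10% and 20% sucrose in PBS for an hour or two each, then 30% overnight at 4°C. They should sink.
3. Soak them in equal parts 30% sucrose and OCT for 30 to 60 minutes, then embed in fresh OCT, clearing any bubbles from the cup.
4. Freeze the mold in isopentane chilled on dry ice, keeping the liquid below the rim. A small block should turn white within about a minute. A metal block precooled on dry ice also works.
5. Store the blocks sealed at −80°C, and give them 30 minutes in the cryostat before cutting at 12 to 16 µm and about −20°C.

Try this on one spare, uninjected eye before committing more lesioned tissue. If holes remain, look at their shape. Tears or chatter aligned with the cutting direction or blade edge point to sectioning, so change the blade and adjust the temperature. Swollen, vacuolated cells suggest delayed fixation or a buffer error, so make fresh solutions and fix sooner.

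Refreezing will not repair the existing blocks. They may still show roughly whether the target cells are gone, but I would not trust them for counts or layer thickness. Any fixed tissue you have not yet frozen should be fine with the full protocol. If you mainly need to measure cell loss, stain it as whole mounts, which avoids freezing and shows the extent of the lesion.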